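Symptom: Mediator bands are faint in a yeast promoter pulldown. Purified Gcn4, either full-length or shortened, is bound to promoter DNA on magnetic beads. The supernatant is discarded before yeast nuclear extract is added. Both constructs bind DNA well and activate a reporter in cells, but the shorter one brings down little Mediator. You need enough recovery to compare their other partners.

A coactivator band reflects what assembles on the beads and survives washing, and it need not grow with activator input. Pre-bound activator can escape into the extract, where it might sequester partners. An overloaded strong recruiter can therefore look weak, even below DNA capacity. The mechanism is untested and the evidence comes from a mammalian receptor, so check directly in yeast.

1. Hold DNA, extract, volume, timing and washes constant.
2. Take each construct through the full pulldown in twofold steps, for example from 0.06 to 4 µg, alongside beads without Gcn4. Be sure to go well below your current input.
3. Probe for Mediator, a second known coactivator such as SAGA, a shared Gcn4 epitope and a Gcn4-independent bead-binding protein as a loading control.
4. Select each construct's smallest input giving nearly maximal Mediator signal over background. Extend the range if an endpoint is best, and confirm good SAGA recovery.

Keep the selected amounts even if they differ several-fold. Similar DNA binding does not imply similar optimal loading.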